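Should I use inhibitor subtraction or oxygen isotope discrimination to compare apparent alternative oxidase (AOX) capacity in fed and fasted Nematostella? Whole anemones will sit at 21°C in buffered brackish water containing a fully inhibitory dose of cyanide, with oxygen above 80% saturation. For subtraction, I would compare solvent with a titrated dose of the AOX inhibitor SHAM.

Oxygen limitation is the usual worry, but your saturation floor deals with it. More interesting is that a difference between two rates captures everything a blocker alters, intended or otherwise. In honey, catalase removes peroxide but can also blunt another antibacterial ingredient, so peroxide gets too much credit.

In otherwise untreated anemones, SHAM alone can increase respiration, wrecking estimates of AOX's normal share. Labs disagree on this, so check it if you ever use SHAM alone. But all your chambers contain cyanide. The cytochrome pathway is already shut in both groups, and the SHAM-sensitive part of what remains is, by definition, apparent capacity, though the figure still depends on SHAM's specificity, since cyanide need not remove its side reactions.

Go with subtraction. Isotope discrimination measures normal flux, which you aren't asking about. Use about ten animals per group, match pH and exposure time, and account for body mass. Report cyanide minus cyanide-plus-SHAM as apparent capacity, and the remaining rate as residual consumption.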